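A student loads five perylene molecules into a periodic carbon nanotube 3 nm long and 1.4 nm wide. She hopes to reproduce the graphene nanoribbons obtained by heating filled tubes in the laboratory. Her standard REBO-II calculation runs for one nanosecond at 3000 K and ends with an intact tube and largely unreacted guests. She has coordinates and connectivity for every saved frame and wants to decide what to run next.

Hydrogen plays two roles in such trajectories: it blocks carbon atoms from joining, and it caps the edges that keep a growing ribbon open and flat.

**1. What should she change, and why not simply remove the hydrogen?**

She should reset β in the C–H term B·exp(−βr) from 1.4344 to about 1.54 Å⁻¹ and delete no atoms. The resulting 3.8 eV bond releases hydrogen yet still allows edge capping. Removing hydrogen, or weakening the bond by 1 eV or more, encourages cages and inner tubes.

**2. How does she find the right value for perylene?**

She tests 1.50 through 1.57, spaced by 0.01, with several packings. Since closed shells also have hexagons, she requires three things together: many hexagons, guest atoms averaging only about 0.7 Å from their best-fit plane, and close to 30 hydrogens bound to her 100 carbons. Unfused, hydrogen-rich guests mean β is too low. Curled, bare carbon means it is too high.

**3. Would success prove that perylene prefers ribbons to inner tubes?**

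No. She adjusted the potential to obtain a known product and included no catalyst, so the result establishes neither that preference nor real rates or mechanisms.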